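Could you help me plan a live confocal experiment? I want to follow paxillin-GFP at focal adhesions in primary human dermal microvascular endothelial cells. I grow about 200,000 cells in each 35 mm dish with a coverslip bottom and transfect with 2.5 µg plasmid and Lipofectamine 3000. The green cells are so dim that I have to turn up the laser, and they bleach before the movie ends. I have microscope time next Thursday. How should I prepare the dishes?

Keep the TBK1/IKKε inhibitor MRT67307 on the cells at 5 µM from the moment of transfection until about 24 hours later. Your cells probably treat cytosolic plasmid as a danger signal, activating cGAS–STING and an interferon response that restrains GFP production. Improving delivery leaves that response intact, whereas inhibiting it can raise total transgene protein roughly four- to fivefold.

Also cut your DNA to 2.5 µg per million cells. That means 500 ng per dish, a fifth of your present dose.

On Monday, seed your 200,000 cells in fully supplemented medium, which you can use all week. They should be 80–90% confluent the next day.

On Tuesday, dilute 500 ng plasmid and 1 µL P3000 in 250 µL Opti-MEM. Dilute 3.75 µL Lipofectamine 3000 in a separate 250 µL, mix the two, and leave them for 10 minutes. Add inhibitor to 5 µM final, followed at once by the complexes. Rinse after 4 hours, or sooner if cells begin rounding up, because the drug will not prevent toxicity from the complexes. **Put 5 µM MRT67307 back in with the new medium.** Stopping it at this rinse forfeits the gain. Do not add BX795 as well, as the combination lowers expression.

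On Wednesday, at 24 hours, wash and return to ordinary growth medium. Further treatment brings no benefit.

On Thursday, image at about 48 hours. Expression will outlast the washout.

If you can, run a pilot this week with zero to 5 µM inhibitor at 500 ng and 1 µg, and settle on the lowest doses giving healthy, usable cells. The method rests largely on bulk immunoblots, which cannot tell you how many cells will glow. Count green cells and blot against a drug-free dish. Treat vector controls identically, and confirm that paxillin sits in adhesions that respond normally to a familiar stimulus.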